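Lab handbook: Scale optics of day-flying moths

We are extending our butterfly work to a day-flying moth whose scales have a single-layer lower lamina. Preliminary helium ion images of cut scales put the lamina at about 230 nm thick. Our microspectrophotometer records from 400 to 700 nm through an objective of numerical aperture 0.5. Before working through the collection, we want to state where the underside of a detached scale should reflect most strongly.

The ideal thin-film equation gets the spectral shape right, but in butterfly laminae the measured peaks and troughs tend to lie 40–80 nm to the red of the calculated ones. Results differ among labs, so for moths this is a starting estimate that you must check.

1. Image the cut edge squarely. Tilt the stage until the visible face switches from upper to lower at the measurement site, because this limits tilt to about 5° on a curved lamina.

2. Take at least twelve readings across three scales, since thickness varies. Keep cover and ground scales separate.

3. Calculate the ideal spectrum. Maxima fall at λ = 2nd·cosθ/(m + ½), where n is 1.56, d is thickness, θ is the internal angle and m is an integer. Average over your thicknesses and the illumination cone, which shortens peak wavelengths by about 2.5% with our objective. For 230 nm and m = 1, the peak moves from 478 to about 466 nm.

4. Add 40–80 nm to every peak and trough. This step matters most, and it makes our prediction roughly 505–545 nm. The cause is unknown. Residual tilt hides only about 1 nm of thickness, and subtracting metal coating widens the gap.

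5. When estimating thickness from spectra, subtract 20–25 nm from the fitted value, because the lamina reflects as though it were that much thicker than its section.

6. Calibrate with paired moth sections and spectra spanning several thicknesses. Fit either a wavelength offset or a thickness offset, then test it on specimens excluded from the fit to see whether it transfers.

7. Investigate mismatched shapes or erratic offsets, since only a steady redward shift is expected. Index-matched oil removes structural color and exposes pigment.

These figures cover laminae of 90–260 nm at 400–700 nm. They are untested for multilayer or ridge reflectors and do not predict intact wing color.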